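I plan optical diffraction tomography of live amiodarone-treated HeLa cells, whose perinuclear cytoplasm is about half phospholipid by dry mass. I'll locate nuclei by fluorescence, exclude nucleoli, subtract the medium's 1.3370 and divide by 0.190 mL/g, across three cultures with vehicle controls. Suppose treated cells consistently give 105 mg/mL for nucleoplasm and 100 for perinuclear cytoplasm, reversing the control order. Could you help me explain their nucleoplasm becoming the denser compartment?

Before looking for a biological explanation, check what the conversion does to that 5% gap. Tomography measures refractive index, and 0.190 mL/g suits protein and nucleic acid reasonably well. Phospholipid has a lower increment, roughly 0.14–0.16 mL/g, so cytoplasm that is half phospholipid should have an increment of about 0.165–0.175.

Your cytoplasmic value corresponds to an index excess of 0.0190. Dividing by the mixed increment gives roughly 109–115 mg/mL, while lipid-poor nucleoplasm stays near 105. The apparent reversal disappears once the cytoplasmic increment falls to about 0.181, which would take only around a fifth to a third phospholipid. Your cells are well past that. Agreement across cultures won't remove this bias, and vehicle controls won't cancel it, because amiodarone changes the composition by causing phospholipid to accumulate in lysosomes.

So the nucleoplasm has probably not become denser, and the perinuclear cytoplasm likely remains slightly ahead in dry mass per volume. I would report the reversal in refractive index, about 1.3570 for nucleoplasm versus 1.3560 for cytoplasm, then recalculate both treated and control densities with composition-specific increments and show the range. Stimulated Raman imaging of protein and lipid would provide an independent check on the remaining small difference.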